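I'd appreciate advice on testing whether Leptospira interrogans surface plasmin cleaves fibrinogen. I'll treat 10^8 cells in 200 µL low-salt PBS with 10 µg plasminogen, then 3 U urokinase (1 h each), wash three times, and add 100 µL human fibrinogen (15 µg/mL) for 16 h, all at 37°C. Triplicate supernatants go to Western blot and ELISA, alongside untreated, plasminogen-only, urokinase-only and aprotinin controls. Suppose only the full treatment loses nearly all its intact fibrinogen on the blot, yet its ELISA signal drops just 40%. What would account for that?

Let's start with what each readout sees. On the blot, we score material at the size of intact fibrinogen or its chains, so a few cuts remove it from that position. The ELISA responds to antibody-binding sites, whether or not the molecule is whole. Plasmin cuts fibrinogen through fragments X and Y to D and E, which stay in the supernatant and retain many epitopes, especially for a polyclonal antibody.

Could we instead be losing fibrinogen onto the cells? We add only 1.5 µg, roughly 27,000 molecules per bacterium, so binding could remove a noticeable share. But untreated and aprotinin-treated cells should bind it too, and their bands survive. If there were no cleavage at all, simple removal would also lower both readouts roughly together, provided the ELISA is within its working range. The same controls argue against bacterial proteases or decay over 16 hours, while the single-reagent controls show that we need both plasminogen and its activator.

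Could free plasmin survive the washes? With, say, 1 mL washes leaving 10 µL each time, we dilute it roughly a millionfold, leaving about 10 pg at most. That is unlikely to explain near-complete digestion. Much smaller washes would leave more, so moving the cells to a fresh tube and testing the last wash against fibrinogen is a cheap way to secure the surface attribution.

So the likeliest account is that cell-bound plasmin has cleaved nearly all the fibrinogen, and the ELISA still detects the fragments. The 40% drop reflects lost epitopes or poorer capture or coating, and does not measure the fraction cleaved. We should use the blot as the evidence of cleavage and, if the antibody recognises them, expect D at roughly 90 kDa and E at roughly 50 kDa on a non-reducing gel. Fibrinogen fully digested with purified plasmin should leave a similar residual ELISA signal.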